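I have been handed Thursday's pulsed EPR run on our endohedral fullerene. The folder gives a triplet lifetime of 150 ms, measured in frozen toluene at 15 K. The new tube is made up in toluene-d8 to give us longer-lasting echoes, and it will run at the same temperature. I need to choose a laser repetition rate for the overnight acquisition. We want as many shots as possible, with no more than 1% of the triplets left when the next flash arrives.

The folder's value would allow about 1.4 Hz, but that lifetime belongs to a different glass. The fullerene has no hydrogens, so it is easy to think deuteration will only affect spin relaxation. However, decay rates add: 1/τ = k_intrinsic + k_matrix. My total is under 7 s⁻¹, so losing a solvent contribution of 1 s⁻¹ or so would matter. With a 10 ms triplet I could ignore it. The likely reason for such a loss is that C–D vibrations accept electronic energy less readily than C–H vibrations.

First, I will multiply the old lifetime by 1.3 to 1.4 and plan around the upper value, 210 ms. That factor rests on very little evidence and the mechanism is unproven, so it only gets me started.

Second, I will apply f ≤ 1/[τ ln(1/r)], where r is the surviving fraction I can accept. With τ = 0.21 s and r = 0.01, the ceiling is about 1 Hz. Running at 1.4 Hz would leave roughly three times my allowance.

Third, and most important, I will measure the lifetime in the new tube. At a cautious 0.5 Hz, I will record echo intensity against delay after the flash out to 1.5 s, comfortably beyond five expected lifetimes. I will fit the early loss of spin polarization separately from the slow decay of the thermalized, absorptive signal. The slow part gives τ, provided spin–lattice relaxation is much faster.

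Fourth, I will recalculate f from that result, then halve it to confirm that neither the signal per shot nor the fitted lifetime changes.

Finally, I will log the lifetime with its temperature, solvent and isotopic composition, and match those in any phosphorescence check. Oxygen or glass quality could also shift it, so before crediting deuterium I would prepare both glasses identically and calculate Δk = 1/τ_H − 1/τ_D.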